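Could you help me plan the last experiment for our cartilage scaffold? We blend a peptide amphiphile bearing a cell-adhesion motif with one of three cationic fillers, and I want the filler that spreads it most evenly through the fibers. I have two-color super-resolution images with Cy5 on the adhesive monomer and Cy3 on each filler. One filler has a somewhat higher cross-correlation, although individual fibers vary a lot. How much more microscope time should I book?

Book enough to image all three blends with Cy3 on the adhesive monomer and Cy5 on the fillers. Dye placement alone can alter the average and spread of correlations, so additional images of your present samples could just sharpen a biased answer. How widely this occurs is unknown.

Compare the two arrangements separately. If the leader changes, or scores move by roughly its lead, set the imaging order aside.

Choose the filler using undyed material. Titrate each blend to its circular dichroism plateau near 220 nm, holding total concentration constant across several ratios. Subtract the mole-fraction-weighted average of the pure fibers' signals. A difference larger than replicate error favors mixing, while no difference favors segregation only when the pure signals are distinct.

Next, dilute 1:1 blends and pure controls 100-fold into D2O and check that fibers remain. Follow each monomer's fully deuterated fraction at its own mass, from minutes to days. Look for partners whose exchange curves converge, since slowing alone also occurs with segregation. Take forward the filler that both tests favor.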